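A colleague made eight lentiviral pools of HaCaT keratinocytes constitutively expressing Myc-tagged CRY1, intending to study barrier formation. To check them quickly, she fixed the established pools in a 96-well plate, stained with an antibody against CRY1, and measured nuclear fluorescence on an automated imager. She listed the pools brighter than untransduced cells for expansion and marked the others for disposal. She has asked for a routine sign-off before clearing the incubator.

Review: Please keep the dim pools. The imager adds native and introduced CRY1 together, and that sum can shrink when the construct works, because CRY1 suppresses both its own gene and its protective PER partners. Even a large mRNA increase does not guarantee brighter nuclei.

Remove the brightness requirement entirely. Blot for intact Myc-CRY1, run DBP qPCR on every positive pool, and expand those consistently repressed beyond the scatter of control cultures. Support for such protein losses is still sparse, so plot brightness against DBP afterward to see how your pools behave.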